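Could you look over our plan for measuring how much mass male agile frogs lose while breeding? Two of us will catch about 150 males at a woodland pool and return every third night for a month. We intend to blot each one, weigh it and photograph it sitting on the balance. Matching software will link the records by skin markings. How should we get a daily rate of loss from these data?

Change the photograph first, because every mass difference depends on linking two captures correctly. Missed links discard data, and wrong links subtract one male's mass from another's. A frog on a balance hides its leg bands, and its skin bumps and muscles cast misleading shadows however well you dry and shade it.

Weigh each male as planned, then rinse him and move him to a plain dish with just enough clean, amphibian-safe water to cover him. One of you holds him briefly under by the ankles, back upwards, and guides the legs gently rearwards, stopping short of straight and avoiding any twist. Keep fingers clear of the bands. The other photographs from directly overhead once the surface settles, with direct light blocked and no flash. Immersion subdues shadows and glare, while the hold makes the pose repeatable.

Confirm suggested links by eye. Support for this technique comes from indoor work, so check how verified recaptures rank at your pool. Then divide each male's first mass minus his last by the days between them, and summarise those rates across males.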